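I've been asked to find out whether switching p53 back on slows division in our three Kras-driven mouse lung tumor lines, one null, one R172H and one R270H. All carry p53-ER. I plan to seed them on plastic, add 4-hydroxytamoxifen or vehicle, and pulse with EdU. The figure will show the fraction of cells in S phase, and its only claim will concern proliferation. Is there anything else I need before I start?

Culture format would matter if I were asking whether p53 kills. In these lines, apoptosis can show at 72 hours in Matrigel and go undetected on plastic. Labs differ on that, so before claiming arrest alone I would check both formats against vehicle, floating cells included.

But my question is only about division, and monolayers reveal the slowdown in all three genotypes. Gels would add work without changing that answer. I'll run the EdU assay on plastic as planned, compare each line with its vehicle control, and report the effect on proliferation.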